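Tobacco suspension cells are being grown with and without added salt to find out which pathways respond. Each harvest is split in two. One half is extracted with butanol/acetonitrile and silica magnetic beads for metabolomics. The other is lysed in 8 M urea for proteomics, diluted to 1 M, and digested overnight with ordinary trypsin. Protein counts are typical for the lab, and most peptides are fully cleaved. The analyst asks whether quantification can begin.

The fully cleaved fraction equals fully cleaved peptides divided by all identified peptides. Protein that releases nothing enters neither term. Thus, when solvent-aggregated protein is digested on silica beads, a night at room temperature can score best yet find about a fifth fewer proteins than heat-stable trypsin used briefly at 60 °C.

Here the beads touched only the metabolomics half. The peptides came from urea-solubilized protein, leaving no bead-bound pool for the fraction to overlook. The usual reading holds, so accept the digests and compare salted cultures with controls.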